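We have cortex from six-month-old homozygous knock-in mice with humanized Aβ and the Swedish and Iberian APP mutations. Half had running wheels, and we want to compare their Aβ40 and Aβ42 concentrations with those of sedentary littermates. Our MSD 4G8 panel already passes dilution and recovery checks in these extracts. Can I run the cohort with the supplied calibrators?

Yes, go ahead. Comparing detectors and buying mutant calibrators becomes worthwhile when a substitution falls inside an antibody's epitope, as Arctic does for 4G8, because sample and standard may then bind differently. Your mutations both lie outside the measured peptides. Swedish sits just before the start of Aβ, and Iberian lies beyond the end of Aβ42, so these mice make ordinary human Aβ40 and Aβ42. Use your established dilutions, match the extraction buffer in the standards, and read concentrations from the supplied curves as usual.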